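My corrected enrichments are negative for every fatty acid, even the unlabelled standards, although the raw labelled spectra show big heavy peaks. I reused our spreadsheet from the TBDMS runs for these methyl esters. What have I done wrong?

The spreadsheet is almost certainly still subtracting the natural isotopes of the TBDMS group. Silicon contributes about 5% at M+1 and 3% at M+2 per atom, and the derivative adds extra carbons too. Methyl esters have no silicon, so you are removing signal that was never there, which pushes even the standards negative. Your raw data should be fine.

Rebuild the correction using the elemental formula of each methyl ester ion you integrated, or use IsoCor. Use the molecular ions, which in electron ionisation are m/z 270 for palmitate, 298 for stearate and 296 for oleate. Count the added methyl carbon for natural abundance, but not as a position that can be labelled.

Overcorrection alone shouldn't cancel really big heavy peaks, so also check that the sheet reads the whole envelope, up to M+16 for 13C-palmitate, and that M+0 is in the right column. Old mass assignments or pasted values may survive a formula change.

Test it on unlabelled methyl palmitate first. Raw M+1 should be about 19% of M+0 and M+2 about 2%, and corrected enrichment should be within a few tenths of a percent of zero. If the raw ratios are off, check integration and rerun more dilute. If a small offset persists, build the correction from your measured unlabelled standards, run at similar peak heights to the samples.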